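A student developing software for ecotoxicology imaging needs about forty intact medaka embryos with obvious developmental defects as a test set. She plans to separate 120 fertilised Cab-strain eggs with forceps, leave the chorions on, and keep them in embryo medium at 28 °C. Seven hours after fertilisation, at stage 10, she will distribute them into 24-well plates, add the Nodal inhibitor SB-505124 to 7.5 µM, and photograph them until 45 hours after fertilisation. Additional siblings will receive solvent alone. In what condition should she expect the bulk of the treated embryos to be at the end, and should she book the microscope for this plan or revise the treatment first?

Start with the timing, because an inhibitor can only disturb decisions that the embryo has yet to make. Stage 10 in medaka is the early blastula, and gastrulation begins roughly five or six hours later. Nodal induces mesoderm and endoderm across this period, so the drug arrives in time to interfere.

Next, consider whether it can get in. The medaka chorion is tough, but mechanical toughness does not make it a seal against small molecules. SB-505124 is fairly lipophilic and only about 335 daltons, so useful entry over those hours is likely. Removing the chorions would add handling damage to a set that needs intact specimens. An egg is about a microlitre in a well holding around a thousand times that, so a few eggs are unlikely to exhaust the supply.

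The dose is tens to a hundred times what half-inhibits the isolated receptor kinases. Whole embryos need more than enzymes do, and complete blockade in zebrafish can take tens of micromolar, so inhibition here may be partial. That is enough for her purpose, because the tissue that separates the eyes and patterns the head needs strong Nodal signalling. Nor should losing it kill quickly, since embryos this young live on yolk and get oxygen by diffusion.

By 45 hours, solvent siblings should have a clear axis, eyes and somites, making abnormalities easy to see. Even if a fifth of the 120 eggs were lost, she would need defects in only about four in ten survivors.

She should expect most treated embryos to be alive and intact but visibly malformed, with reduced heads, close-set or fused eyes and shortened or defective axes. I am fairly confident she will get her forty, though severity will vary. Book the microscope and run the plan as written.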